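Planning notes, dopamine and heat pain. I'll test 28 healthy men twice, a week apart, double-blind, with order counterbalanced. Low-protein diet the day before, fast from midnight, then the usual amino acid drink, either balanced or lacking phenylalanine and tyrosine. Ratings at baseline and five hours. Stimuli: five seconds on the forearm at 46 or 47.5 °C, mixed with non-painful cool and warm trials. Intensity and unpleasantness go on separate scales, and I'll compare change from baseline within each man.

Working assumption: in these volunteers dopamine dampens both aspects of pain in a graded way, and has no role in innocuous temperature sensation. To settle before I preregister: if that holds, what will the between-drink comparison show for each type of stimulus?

After the deficient drink, a dopamine neuron gradually loses its precursor supply. Protein synthesis draws down circulating phenylalanine and tyrosine, while the other large neutral amino acids compete with what remains for entry into the brain. Recovery before testing would erase the contrast, but five hours falls within the usual trough, provided no protein is eaten during the wait. Stored transmitter cushions the shortage, so release is reduced only partly. Because the assumed dampening is graded, a partial reduction should still increase pain.

The balanced drink also supplies competing amino acids and can lower relative tyrosine availability somewhat. To cancel the comparison, that fall would have to approach the one caused by omitting both precursors, and it is ordinarily much smaller.

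Meanwhile, each man experiences hunger, a long wait, possibly nausea, and repeated heating that can habituate or sensitize the skin. These could shift ratings from baseline, but they are largely shared between sessions and should mostly subtract out. Five seconds at 46 or 47.5 °C is generally painful without being maximal, leaving room for ratings to rise.

If the assumption holds, the change from baseline will be more positive after the depleting drink for both intensity and unpleasantness, at both painful temperatures. This may appear as a larger rise or, if habituation occurs, a smaller fall. The effect is likely to be modest, and the assumption does not require it to be larger at 47.5 °C. Non-painful cool and warm trials should show no systematic difference between drinks.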